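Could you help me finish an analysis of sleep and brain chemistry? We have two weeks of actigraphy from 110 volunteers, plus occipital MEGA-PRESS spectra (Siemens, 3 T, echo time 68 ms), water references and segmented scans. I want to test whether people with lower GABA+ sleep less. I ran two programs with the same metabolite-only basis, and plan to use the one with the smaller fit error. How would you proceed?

Check what that smaller error bought before you test sleep. Your basis lacks macromolecules, so GABA may have broadened to absorb them along with an unrelated bump at 3.2 ppm, obscuring the personal differences you need. View each program's mean GABA curve against the data. Favour one that excludes the bump without arching its baseline under 3.0 ppm, even with conspicuous residuals. Next, rank-correlate water-referenced estimates, before tissue correction, with grey matter fraction, which they should follow. Bootstrap the difference between programs, distrust a clear loser, and only then bring in sleep duration.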